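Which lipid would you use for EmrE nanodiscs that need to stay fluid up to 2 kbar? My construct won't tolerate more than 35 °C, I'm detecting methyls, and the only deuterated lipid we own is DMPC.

I would use POPC and run at 30 to 35 °C. It melts at about −2 °C, and pressure raises that by roughly 20 °C per kbar, so it is comfortable to about 1.5 kbar but borderline at 2. To cover your full range, blend it 1:1 with DOPC, or simply use pure DOPC, which melts near −17 °C and is the safest choice if fluidity at 2 kbar is essential.

Your deuterated DMPC will start to gel at around 500 bar at 35 °C in empty discs. An embedded protein can delay that by several hundred bar by disordering nearby lipids. EmrE's shift would need measuring in loaded discs, but is unlikely to get you to 2 kbar. Adding a little unsaturated lipid won't reliably rescue it, so save it for a low-pressure reference.

Protonated lipid is usually workable with carbon-13 methyl labelling on a deuterated background. Its main nuisance is natural-abundance signal and t1 noise near 0.9 and 1.3 ppm in the proton dimension. Use gradient coherence selection, and record empty discs at matching pressures to identify lipid peaks. Isoleucine peaks near the lipid terminal methyl, at about 14 ppm in carbon, are most at risk. If crucial peaks are obscured, buy chain-deuterated lipid.

Assemble on ice, screening around 45 to 60 lipids per MSP1D1, and keep the lipid under argon to limit oxidation. Before committing labelled EmrE, load discs with unlabelled protein and follow the lipid chain signal in one-dimensional proton spectra up to 2 kbar, where a steep, sigmoidal loss of intensity would warn of gelling.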